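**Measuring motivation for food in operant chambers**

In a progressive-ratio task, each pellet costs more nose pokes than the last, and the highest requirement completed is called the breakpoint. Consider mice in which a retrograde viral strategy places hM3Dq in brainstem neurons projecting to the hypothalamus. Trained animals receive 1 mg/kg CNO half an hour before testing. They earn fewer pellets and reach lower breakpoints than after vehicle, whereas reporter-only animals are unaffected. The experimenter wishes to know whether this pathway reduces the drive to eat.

An operant chamber records that a mouse has stopped working, but it cannot record why. A customary CNO dose can excite brainstem neurons enough to bring on a torpor-like condition, in which heat production, body temperature and feeding decline together. A low breakpoint may then reflect general suppression. Reporter-only animals offer no protection against this error, since the suppression arises from the pathway under study.

The strength of activation must therefore be calibrated before behaviour is interpreted.

1. House the trained mice in calorimetry cages for three days of adjustment and three of baseline. Match the feeding schedule and room temperature of the task, because both food restriction and cool air favour torpor.
2. On separate days, administer vehicle or CNO at 0.03, 0.1, 0.3 and 1 mg/kg, recording intake and gas exchange.
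3. Measure body temperature ahead of each injection and again after 2 and 24 hours. Add a reading at the time the task would normally run.
4. Convert gas exchange in ml/h to expenditure in kcal/h using (3.941 × VO2 + 1.106 × VCO2)/1000. Examine it hourly. A two-hour trough could span the whole behavioural session yet scarcely alter the daily average.
5. Select the lowest dose that reduces intake while leaving expenditure and temperature at vehicle levels. This choice matters more than any refinement of the task.
6. Repeat the operant sessions at that dose, and present results from stronger activation separately. Assess conditioned taste avoidance as well, because malaise also reduces responding.

About 0.03 mg/kg is a reasonable first candidate, but support for it is limited to one cell population in male mice, and every preparation needs its own calibration. Where all effective doses also cause cooling and reduced expenditure, describe the lower breakpoint together with those changes. They suggest torpor without proving it, and they prevent a claim of selective control over motivation.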